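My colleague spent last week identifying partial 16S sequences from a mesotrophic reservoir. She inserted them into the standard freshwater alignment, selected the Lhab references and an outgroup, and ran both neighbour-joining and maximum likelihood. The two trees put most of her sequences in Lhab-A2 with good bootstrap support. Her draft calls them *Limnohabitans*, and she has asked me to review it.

Only a few 16S bases distinguish these genera, so minor alignment errors can create convincing groups. Her two trees share one alignment, and their agreement cannot validate it. Nor does the label settle matters, since Lhab-A2 appears to include *Polaromonas* relatives.

I would ask her to add cultured representatives of all neighbouring genera, delete the gaps, and realign everything, references included. She should then build trees before and after trimming to her region. Sequences that hold a supported place in *Limnohabitans* both times can keep the name. The others should carry just the family and tribe.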